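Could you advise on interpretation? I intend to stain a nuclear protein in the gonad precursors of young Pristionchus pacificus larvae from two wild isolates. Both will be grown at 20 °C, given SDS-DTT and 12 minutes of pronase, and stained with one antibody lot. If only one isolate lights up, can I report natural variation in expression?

You would be inferring absence from the failure of something applied outside to show up inside. When outer layers differ in how readily they yield, the best-protected specimen looks emptiest. Enzyme exposure doesn't guarantee digestion, either. During purification of bacterial envelope complexes, lysozyme given to whole cells probably leaves sheltered wall behind, which drags contaminants into the preparation.

Your dark isolate might therefore just be excluding antibody, and you would report a difference in permeability as one in expression. I can only suspect this for Pristionchus. In C. elegans L1s, though, strains with no known cuticle defect take from 7 to 30 minutes to open, and the odd one stays intact, for reasons unknown.

Run a time course for each isolate, looking at 1–2 µL every few minutes. Quench each tube with serum-containing medium when broken worms and free cells begin accumulating. Include an antibody against a ubiquitous nuclear protein, which should stain both isolates if this endpoint suits your species. Make the claim only if the difference persists in animals with that control signal.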